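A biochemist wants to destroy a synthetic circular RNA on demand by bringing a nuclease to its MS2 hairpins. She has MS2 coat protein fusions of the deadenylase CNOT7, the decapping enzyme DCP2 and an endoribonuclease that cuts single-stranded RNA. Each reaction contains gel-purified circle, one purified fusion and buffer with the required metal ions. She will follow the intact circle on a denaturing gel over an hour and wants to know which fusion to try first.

The band fades only when a bond in the circle is broken. For approximately first-order loss, the intact fraction is F(t) = exp(−kt), where k is the sum of the rates of all available cleavage routes. Thus k = k(end-dependent) + k(internal) + k(recruited).

A closed circle has no cap or free tail, so the first term is zero. In cells, that would not justify dismissing CNOT7 or the decapping partner DCP1A. Both can strongly lower a circle's protein output when tethered, possibly by recruiting decay or translational repression machinery, and so cellular effectors must be chosen by measured activity.

Here, however, each tube holds one purified protein and RNA. There is nothing to recruit and no translation to repress. The third term is also zero, leaving k = k(internal), and choosing by catalytic substrate is correct.

She should start with the endoribonuclease. At each time, she should divide the circle band's intensity by its starting value, then plot ln F against time to obtain a slope of −k. Subtracting the rate in a buffer-only reaction corrects for background nicking.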